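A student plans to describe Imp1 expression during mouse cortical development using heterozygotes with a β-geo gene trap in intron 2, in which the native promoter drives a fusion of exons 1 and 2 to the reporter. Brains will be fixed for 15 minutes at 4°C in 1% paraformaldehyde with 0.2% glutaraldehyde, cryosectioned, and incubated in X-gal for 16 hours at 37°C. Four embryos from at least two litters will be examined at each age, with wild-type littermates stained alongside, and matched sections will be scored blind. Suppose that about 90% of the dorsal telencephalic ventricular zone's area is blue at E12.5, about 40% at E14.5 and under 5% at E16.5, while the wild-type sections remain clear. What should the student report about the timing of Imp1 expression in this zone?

The staining suggests that Imp1 is expressed through most of the dorsal ventricular zone at E12.5 and is then progressively switched off. The clear wild-type sections exclude endogenous galactosidase activity, and blind scoring across litters supports the trend.

A reporter could mislead if it were regulated differently from the gene or outlasted its product. Here it sits in the native locus under the native promoter, so it should follow Imp1 transcription, although it lacks the normal 3′ untranslated region and its microRNA control. Both that loss and the stability of β-galactosidase would tend to prolong staining, so neither would create a decline. Ventricular zone cells also divide roughly every 10 to 20 hours, diluting leftover enzyme, and the near absence of stain by E16.5 leaves little room for prolonged persistence. Any lag is unlikely to alter a pattern sampled at two-day intervals.

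The straightforward reading holds. The student should report that Imp1 expression, as read by the reporter, is widespread at E12.5, substantially reduced at E14.5 and almost absent from this zone by E16.5.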